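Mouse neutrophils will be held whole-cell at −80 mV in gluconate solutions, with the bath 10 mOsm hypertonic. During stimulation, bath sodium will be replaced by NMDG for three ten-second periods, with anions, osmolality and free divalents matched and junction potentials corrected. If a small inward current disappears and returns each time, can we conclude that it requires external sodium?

Comments: The design leans on a background being switched off, and such switches leak, as when a drug-dependent recombinase rearranges genes in the thymus of untreated mice. Here, dialysis will open swelling-activated anion channels that pass gluconate, so isolating small outward cation currents would require NPPB or perforated patch.

To mislead you, however, that current would have to vanish and recover with each sodium exchange. Its driving force is unchanged, and its slow growth cannot produce three reversible steps. Your conclusion concerns only the inward current that follows sodium, and would stand.

1. Keep the solutions as drafted.
2. Compare each NMDG period with the flanking sodium periods.
3. Report the difference as sodium-dependent inward current.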